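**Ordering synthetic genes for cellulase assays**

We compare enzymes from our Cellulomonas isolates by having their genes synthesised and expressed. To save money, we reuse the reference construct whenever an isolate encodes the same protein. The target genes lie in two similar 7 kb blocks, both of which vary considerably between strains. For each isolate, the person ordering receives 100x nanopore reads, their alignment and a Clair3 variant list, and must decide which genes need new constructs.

1. Treat uncalled genes as unresolved. Long, variant-rich copies can swap reads, hiding SNPs from Clair3 at normal depth, so you could assay the wrong protein.
2. Inspect allele fractions in both blocks, because mixtures well above single-copy noise suggest swapping.
3. Rerun with Medaka's matching model. It may recover hidden SNPs, though evidence is limited.
4. Above all, derive each gene from reads anchored in unique flanks, or a spanning assembly, to fix its origin. Count the reads and confirm the mixtures clear.
5. Reuse a construct only when that sequence encodes the reference protein.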